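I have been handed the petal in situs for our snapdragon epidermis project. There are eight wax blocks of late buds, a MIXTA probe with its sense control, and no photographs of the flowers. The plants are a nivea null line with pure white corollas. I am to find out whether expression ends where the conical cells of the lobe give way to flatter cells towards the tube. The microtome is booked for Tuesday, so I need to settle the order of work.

The usual routine is to dewax, hybridize and only then take pictures, and its flaw is that it can wash away the reference one wants. In coloured snapdragon petals, anthocyanin and aurone can remain visible in wax sections and disappear during subsequent processing. For a comparison with colour, I would photograph each section in wax first.

These plants, though, are nivea nulls. They lack the chalcone synthase needed for both pigments, so there is no magenta or yellow pattern to lose. My reference is cell shape, and the walls will still be there beside the signal on the finished slide. The ordinary routine is right, and the missing flower photographs do not matter.

1. I will orient each block to cut from lobe to tube, perpendicular to the epidermis. Oblique cuts could make conical cells look flat.
2. I will mount and dry serial sections, keeping their order and checking that they span the transition.
3. I will dewax, rehydrate and hybridize by our standard protocol, putting the sense probe on neighbouring sections.
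4. I will develop both probes for the same time, then photograph the transition at fixed settings. Differential interference contrast should help if the walls are faint.
5. I will define a conical cell by its height and width before scoring, then mark the shape boundary and the expression boundary separately.
6. I will count the epidermal cells between those marks in several flowers, checking that adjacent sections agree. Where shape changes gradually, I will record a transition zone.

Timing still needs care, since a cell keeps its shape after the transcript that helped produce it has gone. If these late buds have conical cells without signal, I will ask for younger material before interpreting the mismatch. Tuesday's slides can go straight from drying to dewaxing.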